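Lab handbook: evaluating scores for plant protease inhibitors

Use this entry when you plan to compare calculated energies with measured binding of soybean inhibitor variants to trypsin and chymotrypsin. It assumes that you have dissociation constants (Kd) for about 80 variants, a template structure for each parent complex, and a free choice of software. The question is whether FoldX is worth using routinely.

1. Pick at least 50 variants across the affinity range and save the others. Small panels can hide large differences.
2. Model each complex ten times in Rosetta and ten times in Modeller. This matters most: with antibody VRC01 variants and two related antigens, Modeller leaves FoldX about half the correlation that Rosetta gives. Our inhibitors may behave differently, but trying only one builder risks discarding a good score.
3. Match templates and minimization, and run RepairPDB before all FoldX scoring, so that only the builder differs.
4. Correlate each variant's average score with ΔG = RT ln Kd. Treat the enzymes separately, because score offsets can reverse a pooled trend.
5. Plot correlation against model count. Continue to twenty if it has not leveled off, since averaging is still helping.
6. Bootstrap the builder difference over variants, because a few extremes can dominate. Add variants if the interval cannot settle it.
7. When the difference is clearly minor, use the cheaper builder, changing scores if both correlations are poor. When one builder clearly leads, confirm it with FoldX on the saved variants and make that pair the routine.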